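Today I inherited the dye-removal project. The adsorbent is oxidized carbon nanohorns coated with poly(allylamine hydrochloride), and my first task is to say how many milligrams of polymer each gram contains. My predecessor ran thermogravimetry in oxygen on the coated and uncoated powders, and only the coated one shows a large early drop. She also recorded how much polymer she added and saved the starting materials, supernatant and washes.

Can I be sure that the drop is all polymer? The support is combustible, and oxidized nanotubes, its close relatives, seem to burn prematurely when they carry a polyamine. That can make a loading look two or three times too high. The uncoated run cannot settle it, because it shows only how the carbon behaves with no coating present.

I will count nitrogen instead. After washing away free polymer and any other nitrogen source, I will dry the adsorbent and submit replicates for CHN analysis alongside dry starting nanohorns and polymer. The reference must be the hydrochloride we used, since chloride adds to its mass. Provided the gain is well above scatter, milligrams of polymer per gram = 1000 × (N_adsorbent − N_nanohorns)/(N_polymer − N_nanohorns), using nitrogen mass percentages.

Losing chloride on binding would bias that answer, so I will also assay the saved liquids and subtract their polymer from the amount added.

The nanotube evidence is slim, and nanohorns may differ. I will suspect early burning here if the drop far exceeds my loading plus the uncoated powder's contribution.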